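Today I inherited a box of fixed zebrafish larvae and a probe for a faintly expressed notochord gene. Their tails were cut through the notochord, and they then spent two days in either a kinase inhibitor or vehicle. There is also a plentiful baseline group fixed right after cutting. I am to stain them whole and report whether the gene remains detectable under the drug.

It is tempting to optimize on the plentiful baseline larvae, but their open notochords would make a weak protocol look adequate. The two-day tails have had time to close. If the drug delays closure, treated fish could even stain better simply because more probe gets in.

So my pilot belongs on well-healed vehicle larvae. I will borrow the timings used for Xenopus stumps, which are 15 minutes in proteinase K, 10 minutes per wash in PBS with 0.2% Tween, and about 24 hours in BM Purple plus levamisole. They are thinly supported even in frogs, and I cannot assume they suit fish. I will begin with 10 µg/mL enzyme at room temperature and adjust until I see notochord signal beneath an undamaged tip. Darkening sense controls will be my cue to stop early, while saturated baseline larvae will not.

Both treatment groups then get the chosen conditions. Since entry could still differ, I will not treat shade as RNA level, and I will test any apparent drug effect by sectioning unstained larvae and hybridizing the slides.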